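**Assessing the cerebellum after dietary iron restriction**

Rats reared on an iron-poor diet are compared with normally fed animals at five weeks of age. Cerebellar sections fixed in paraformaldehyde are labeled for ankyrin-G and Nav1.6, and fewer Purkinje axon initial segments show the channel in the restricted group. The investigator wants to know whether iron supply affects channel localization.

Restaining must precede any claim of loss or reduction. Paraformaldehyde or a weak antibody can hide Nav1.6 unequally between groups, creating a deficit that better detection erases. Fix new animals with 3% glyoxal, 0.75% acetic acid and 20% ethanol (pH 5.0), and select an antibody that labels nearly every control segment. Because ankyrin-G crowds the granule layer, identify segments by their surrounding Kv1.2-positive pinceaux, checking that both groups have them. Compare the percentage positive per animal. Support is limited and comes from mice, so pilot on control rats.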